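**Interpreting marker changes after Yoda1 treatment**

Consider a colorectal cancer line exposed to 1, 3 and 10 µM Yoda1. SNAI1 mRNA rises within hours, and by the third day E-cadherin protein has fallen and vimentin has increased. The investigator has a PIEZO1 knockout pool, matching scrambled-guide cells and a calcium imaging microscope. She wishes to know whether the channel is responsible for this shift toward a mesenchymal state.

Most people would first show that the knockout lacks a calcium response, then assign all three changes to PIEZO1. However, imaging samples minutes, while days of exposure may engage other routes. Slow effects often do disappear in knockouts, even at four days, but early transcript responses can weaken while protein changes only partly reverse. The evidence is mixed, so test each marker in the line at hand.

Expose both genotypes to each dose and time-matched vehicle in at least three independent experiments, verifying calcium loss at 10 µM at every passage. Then calculate each marker's retained fraction:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control)

If E-cadherin fell to one quarter in controls and one half in knockouts, R would be 0.5, midway between full dependence (zero) and none (one). Give its uncertainty, and test the genotype-by-treatment interaction, matching by experiment.

Credit PIEZO1 only with what its removal eliminates. Because pools may harbor functional cells, a remainder must persist in validated null clones before it is called off-target.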